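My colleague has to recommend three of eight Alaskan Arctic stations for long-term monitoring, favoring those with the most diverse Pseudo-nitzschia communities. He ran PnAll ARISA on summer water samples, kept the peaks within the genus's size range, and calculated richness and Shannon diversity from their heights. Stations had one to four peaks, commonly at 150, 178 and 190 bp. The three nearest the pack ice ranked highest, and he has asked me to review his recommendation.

The recurring 190 bp peak in Arctic water is what needs attention. That is the product size of Fragilariopsis oceanica, a diatom that PnAll matches perfectly despite being called genus-specific. Counting it turns one species into two, or two into three, which could easily reorder these stations. It also distorts the proportions behind the Shannon index. Since it favors cold, salty water, his ranking may partly map its distribution.

I would ask him to redo the analysis as follows.

1. Measure the instrument's sizing offset against sequenced products and correct every peak, retaining 1 bp resolution.
2. Label the confirmed targets, which are P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180. Size cannot separate P. australis from P. seriata at 150.
3. Label 190 bp as F. oceanica. Leave everything else unassigned even to genus, because other polar diatoms may amplify too.
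4. Count confirmed species for richness, with both P. seriata genotypes counting as one. Add unassigned peaks only for an upper estimate.
5. Calculate each proportion p as that species' height over the summed confirmed heights, then calculate Shannon diversity as −Σ p ln p. A sample without targets has zero richness and undefined proportions and Shannon diversity.
6. Tabulate F. oceanica and unassigned signal separately as fractions of the whole trace.
7. Rank the stations, repeat with unassigned peaks included, and sequence any that change the top three. Verify the common peaks by sequencing now and periodically during monitoring.

His report should say that the proportions represent amplified ITS1 copies. The target-only denominator has not been validated against cell counts, so any claim about cells needs microscopy on matching samples. The same stations may still win, but I would hold the recommendation until he has checked.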